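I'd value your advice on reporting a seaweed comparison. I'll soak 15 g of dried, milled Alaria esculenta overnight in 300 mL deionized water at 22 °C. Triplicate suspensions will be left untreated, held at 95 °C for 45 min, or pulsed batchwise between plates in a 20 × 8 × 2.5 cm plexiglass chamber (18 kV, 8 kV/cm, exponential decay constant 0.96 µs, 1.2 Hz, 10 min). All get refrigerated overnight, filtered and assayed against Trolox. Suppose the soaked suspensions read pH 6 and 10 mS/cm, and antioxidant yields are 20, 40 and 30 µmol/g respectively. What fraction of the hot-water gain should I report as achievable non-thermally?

Your 10 mS/cm, or 1 S/m, is quite conductive for pulsed-field work, so let me estimate the heating. An exponential pulse deposits σE²τ/2 per unit volume. With 8 × 10⁵ V/m and 0.96 µs, that's about 0.31 J/mL. You deliver 720 pulses, giving roughly 220 J/mL, enough to warm water by about 53 °C.

Starting at 22 °C, you'd approach 75 °C without losses. The plates and walls will absorb some heat, but plexiglass sheds little in ten minutes, so my rough guess is a final 50–70 °C. That's warm enough to improve extraction by itself, and your untreated control doesn't share it.

The arithmetic gives (30 − 20)/(40 − 20) = 50%, but I'd report that as the gain from pulses and their accompanying heat. These data can't give a non-thermal fraction. To get one, deliver the pulses in short bursts with cooling between, confirming that the suspension stays near 22 °C. An unpulsed control matched to the present run's measured temperature history would show how much heat alone achieves.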